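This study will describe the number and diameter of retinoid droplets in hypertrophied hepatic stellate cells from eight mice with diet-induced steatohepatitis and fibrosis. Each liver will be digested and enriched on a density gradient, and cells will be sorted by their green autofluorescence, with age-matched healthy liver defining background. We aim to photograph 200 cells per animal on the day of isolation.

We will collect green-bright singlets of medium side scatter only, because the highest-scatter events mostly emerge opaque, without discrete droplets, while still appearing pure by fluorescence. Bands will be resolved on a linear scatter axis, using 561 nm where available. As prior evidence is limited, we will test-sort both bands, score 100–200 cells each by phase contrast and fluorescence, and cap the gate where opaque cells begin to dominate. Expecting about half to be intact, we will sort 400–600 events per animal, plus allowance for losses, and measure only visibly intact cells.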